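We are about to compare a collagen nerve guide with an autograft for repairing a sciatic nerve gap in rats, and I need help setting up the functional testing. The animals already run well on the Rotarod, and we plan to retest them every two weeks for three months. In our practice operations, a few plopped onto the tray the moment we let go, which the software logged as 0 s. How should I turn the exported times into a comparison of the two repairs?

The export alone will not be enough, because it gives the same zero to a rat that cannot stay on and one that will not. Refusals scored this way add scatter and pull the groups together, while discarding all zeros hides the worst repairs.

Sciatic surgery spares the forelimbs, so specify now that trying means gripping with the forepaws and making an effort to remain aboard. An observer unaware of the repair type should mark this on every filmed placement before reading the timer.

Use three outcome codes. "Fell" takes the measured time. "Tried but unable" takes 0 s. "Refused" takes no time, and applies only after two further placements, with rests, also bring no attempt. Examine those rats for pain, foot sores and illness, and test their grip on a cage lid.

Commit in advance to averaging the first two categories, with wholly refused sessions missing. Show refusal counts for each repair at each visit. Pain or poor recovery could drive refusal, so also present the comparison with refusals set to zero.

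This scheme is reasoned rather than validated. Use your practice animals to check agreement between two blinded observers and estimate participation before settling on group sizes.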